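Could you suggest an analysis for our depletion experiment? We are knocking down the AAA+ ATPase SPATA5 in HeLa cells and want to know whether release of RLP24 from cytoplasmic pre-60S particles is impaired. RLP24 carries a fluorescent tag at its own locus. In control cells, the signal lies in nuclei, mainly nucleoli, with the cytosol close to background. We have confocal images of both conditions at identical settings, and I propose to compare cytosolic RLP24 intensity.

Go ahead with tagged RLP24. Imaging the substrate misleads when it is already plentiful in the cytosol, as with Arabidopsis RPL24C-YFP, whose signal falls during a block and which is better replaced by YFP-NOG1-1. Your control cytosol is near background, so there is no large pool whose loss could hide retention.

Outline the cytosol, subtract background from its mean intensity, and test whether depleted cells exceed the variation among controls. Read an increase as evidence of impaired release, and confirm that RLP24 is enriched in cytosolic 60S fractions.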